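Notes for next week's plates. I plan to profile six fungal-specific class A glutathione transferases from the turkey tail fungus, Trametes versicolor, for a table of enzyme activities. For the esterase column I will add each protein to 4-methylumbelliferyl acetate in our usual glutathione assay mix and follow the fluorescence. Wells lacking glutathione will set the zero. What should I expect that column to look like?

A hasty table could list working esterases as inactive. Class A enzymes from Phanerochaete chrysosporium and Coprinus cinereus slowly cleave this ester without glutathione, and 5 mM glutathione accelerates some but leaves others undetectable. For Trametes that is a risk to check, so my intended zero may contain activity. I will run every protein with no glutathione and with 5 mM, reading for an hour. Each condition needs its own enzyme-free blank, since glutathione itself cleaves the ester. An initial rate clearly above either matching blank will count as activity.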